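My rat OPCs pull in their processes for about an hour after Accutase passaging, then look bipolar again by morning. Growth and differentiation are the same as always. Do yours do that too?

That's normal for rat OPCs. Accutase loosens the attachments that keep their processes extended, so the cells round up and then regrow them once they've gripped the new coating. Bipolar by morning, with growth and differentiation unchanged, is just what a healthy passage looks like.

There's no need to change anything. Just give them that overnight recovery before scoring morphology or starting a treatment.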